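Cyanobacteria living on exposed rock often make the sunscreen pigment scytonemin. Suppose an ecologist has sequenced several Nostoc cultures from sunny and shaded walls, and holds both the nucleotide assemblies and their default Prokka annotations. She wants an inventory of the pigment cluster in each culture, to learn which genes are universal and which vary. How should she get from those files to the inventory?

She should submit the unannotated assemblies to antiSMASH with `--taxon bacteria --genefinding-tool prodigal`. This follows from how a gene list is made.

Let P be the set of coding sequences that Prodigal predicts from the DNA. Prokka also predicts RNAs. Let R be the members of P that it rejects for overlapping one, on either strand, whether or not that RNA is real. Its annotation then contains P − R.

Given annotated records, antiSMASH skips gene finding, so it also sees P − R. Given bare DNA, it runs Prodigal without the overlap filter and sees approximately P, allowing for differences in settings.

Now take a pigment gene carried by two cultures. If it falls in R for one, the first route creates a false difference. If it falls in R for both, it vanishes from the inventory altogether. Hence every genome, including references, needs the second route before proteins are matched by similarity and position.

This argument does not tell us how often R contains a real gene, and that frequency is not established. She can check her own cultures by reading Prokka's log for exclusions and testing remaining absences with tblastn.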